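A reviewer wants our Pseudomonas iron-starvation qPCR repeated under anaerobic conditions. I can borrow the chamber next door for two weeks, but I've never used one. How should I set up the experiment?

Grow them with nitrate, with and without iron restriction, using week one as a pilot. Confirm that your strain denitrifies, since many Pseudomonas, including P. putida, cannot.

1. Get airlock and catalyst training, and bring in plasticware and degassed medium 48 hours early.
2. Use your usual medium with 20 to 40 mM potassium nitrate and no reductant, and preculture anaerobically with iron.
3. On nitrate, omitting iron can stall P. aeruginosa while barely inducing starvation genes. This may not hold everywhere, so pilot omission alongside 5 µM fresh ferrous sulfate plus 0, 10 or 20 µM calprotectin, a protein that binds ferrous iron but permits growth. Add 1 mM calcium for tight binding. If calprotectin is unavailable, try 100 or 250 µM dipyridyl. Include a 50 µM iron control, and choose the mildest treatment that induces PrrF RNA while cells keep growing.
4. In week two, run four biological replicates alongside aerobic cultures containing nitrate.
5. Harvest at matched exponential OD into RNA stabiliser inside the chamber.
6. Include PrrF and feoB (pvdA can stay flat anaerobically), nirS to confirm denitrification, and two reference genes stable across conditions. Calprotectin also binds zinc and manganese, so monitor znuA and mntH2.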